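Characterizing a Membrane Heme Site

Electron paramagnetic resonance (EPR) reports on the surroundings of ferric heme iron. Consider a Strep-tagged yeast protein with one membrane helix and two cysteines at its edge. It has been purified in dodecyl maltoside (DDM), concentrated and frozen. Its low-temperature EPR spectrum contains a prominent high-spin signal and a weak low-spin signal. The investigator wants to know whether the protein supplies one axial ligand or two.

High-spin ferric heme is often five-coordinate, so one ligand seems the natural answer. However, detergent can remove a ligand without releasing the heme. That change happens during preparation, and EPR inherits it just as optical spectroscopy does. Repeating the measurement in the same detergent cannot expose it. The essential control is a parallel purification in another.

1. Suspend one batch of membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl, and divide it.
2. Extract one portion with 1% Triton X-100 and the other with 2% DDM for an hour at 4°C. Use fresh Triton, stored cold and dark to limit peroxides.
3. Clarify at 40,000 × g for 30 minutes. Affinity-purify each extract, keeping 0.1% Triton or 0.2% DDM in its buffers.
4. Verify by gel filtration that heme accompanies protein. Measure protein with a detergent-compatible assay, because Triton obscures 280 nm.
5. Before freezing, record optical spectra against matching buffers. A pair of bands near 370 and 450 nm points to two thiolates. A single band at 370–385 nm points to one, although free hemin is similar. In a spare aliquot, bands near 360 and 421 nm after adding imidazole support a remaining cysteine.
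6. Collect both EPR spectra under identical conditions. A shift toward a low-spin thiolate signal, together with the split optical band, indicates that one detergent better preserves a six-coordinate site.
7. Where the preparations differ, examine the wild type and cysteine mutants side by side in the preserving detergent, and report both conditions.

Support for this effect is narrow, and some proteins keep their ligands in either detergent. Triton is thus a starting choice to be tested for each protein. Even agreement between the preparations leaves coordination in the intact membrane unproven.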